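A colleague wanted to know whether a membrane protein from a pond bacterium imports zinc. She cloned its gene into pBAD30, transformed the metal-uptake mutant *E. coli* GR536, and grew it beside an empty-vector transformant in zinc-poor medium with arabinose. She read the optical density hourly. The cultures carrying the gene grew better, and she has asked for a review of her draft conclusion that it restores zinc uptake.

The difference could come from a damaged control. GR536 carries prophage ϕ80, and intact pBAD30 promotes lysis. Disrupting the cloning site reduces this, so even an irrelevant insert can seem helpful.

She should add plasmid-free and inactive-insert cultures, read every six minutes, and inspect linear plots for dips below OD600 0.25. She should also spot diluted supernatants from that stage onto a phage-sensitive lawn. If only the empty vector falters and yields abundant plaques, the rescue is probably false. Her gene must outgrow a healthy inactive-insert control specifically when zinc is scarce.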